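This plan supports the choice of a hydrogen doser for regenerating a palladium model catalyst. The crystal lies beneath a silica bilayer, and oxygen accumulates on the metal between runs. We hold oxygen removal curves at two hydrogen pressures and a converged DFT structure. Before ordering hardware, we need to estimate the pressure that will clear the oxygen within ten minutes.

The weakly attached silica has an unknown lateral position, which can change a barrier by about 0.7 eV, so one calculation could misdirect the purchase. Freezing the film would also suppress lifting. We will compute the pathway with the film fully relaxed, then with only its x and y fixed at their starting values. Each version, including hydrogen entry and water escape, will feed its own kinetic model, checked against our curves because absolute rates are uncertain. Matching pressure estimates will show that the treatment is unimportant here. Otherwise, the doser must cover both.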